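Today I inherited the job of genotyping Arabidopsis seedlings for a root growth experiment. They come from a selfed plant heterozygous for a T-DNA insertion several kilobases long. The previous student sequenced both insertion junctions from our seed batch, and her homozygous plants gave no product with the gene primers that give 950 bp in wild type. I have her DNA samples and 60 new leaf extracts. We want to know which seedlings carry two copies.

My first question is whether the insertion really lies between the primers. When that is known only from a catalogue, mutants may keep the normal band and be miscalled. This can happen with the exon 2 annotation of fly ebony e^1, which is why the roughly 500 bp deletion in e^11 is preferable there. Reports are mixed, so the sensible check is always on one's own material.

Here that check is done. The junctions were read from our batch, and homozygotes lose the 950 bp product. I can use the usual three-primer assay without remapping anything or ordering another allele.

I will combine the gene primers with an outward-facing border primer, using her reads to place it for a product of about 450 bp. The upper band alone will mean wild type, the lower alone will mean two copies, and both will mean one copy. Known genotypes and a water blank will go on the same gel. I will repeat any failed reactions, see whether the counts are near 1:2:1, and pass on the list of homozygotes.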